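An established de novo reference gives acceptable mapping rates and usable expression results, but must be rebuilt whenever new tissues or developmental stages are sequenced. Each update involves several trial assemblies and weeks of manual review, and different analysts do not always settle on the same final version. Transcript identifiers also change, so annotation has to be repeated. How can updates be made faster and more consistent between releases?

Stop rebuilding from scratch, and extend a frozen, versioned reference instead. Assemble only the new tissue or stage, compare it with the current release using CD-HIT-EST-2D or MMseqs2, and add only what is missing. Reasonable starting rules are to treat 95% identity over 90% of the candidate as already represented, and to require additions to pass contamination screening and reach 1 TPM in at least two samples.

Assign your own permanent identifiers, independent of assembler names. When a new contig clearly completes an old fragment, keep the identifier and increase its version. Never reuse retired identifiers, and publish a change list. Store annotations against sequence checksums so that only new or altered sequences need annotating.

Put this in Snakemake or Nextflow with fixed containers and settings, and replace open-ended review with agreed pass criteria: no loss of complete BUSCOs or curated genes, little rise in duplication, stable mapping of a fixed panel of old samples, and better mapping of new ones. Analysts then review only failures. Replay your last update to tune the thresholds.

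Avoid choosing among trial assemblies by one score: RSEM-EVAL tends to reward completeness and tolerate redundancy, while TransRate tends to reward low duplication and tolerate fragmentation. They do not always disagree, so check by running both on your candidates with identical reads. Settle conflicts by a fixed rule, such as fewest duplicated BUSCOs among the most complete assemblies.

Reserve full rebuilds for major changes, such as long reads or accumulating redundancy, using EvidentialGene for consistent selection and reciprocal best matches to carry identifiers over. With each release, requantify all samples being compared, since additions change how reads are assigned.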